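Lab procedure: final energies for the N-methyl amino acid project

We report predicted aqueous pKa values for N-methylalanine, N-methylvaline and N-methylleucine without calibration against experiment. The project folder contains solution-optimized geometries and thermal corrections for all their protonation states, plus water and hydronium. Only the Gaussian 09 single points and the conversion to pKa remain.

1. Select D-PCM with escaped-charge compensation, using `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and `ICOMP=4` in the PCM section. IEF-PCM tends to predict too high here, and switching saves roughly 0.5–1 unit of error.

2. Confirm compensation in the log, because the benefit disappears without it.

3. Keep M06-2X/6-311++G**, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` throughout, including for water and hydronium, so that errors partly cancel.

4. Convert each proton transfer to water using pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). Check a known analogue, since validation is limited.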